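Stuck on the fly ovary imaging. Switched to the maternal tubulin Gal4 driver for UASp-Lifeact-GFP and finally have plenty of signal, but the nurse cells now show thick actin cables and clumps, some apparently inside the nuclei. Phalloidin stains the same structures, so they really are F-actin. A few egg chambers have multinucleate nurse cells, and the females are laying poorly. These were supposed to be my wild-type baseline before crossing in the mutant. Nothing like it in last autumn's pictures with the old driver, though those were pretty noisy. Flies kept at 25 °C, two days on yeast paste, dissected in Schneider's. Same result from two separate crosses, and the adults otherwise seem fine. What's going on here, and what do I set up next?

I'm most likely expressing too much Lifeact. At high levels it interferes with actin turnover, and strong germline expression is known to cause nuclear actin rods, cortical breakdown and poor fertility. That would explain the multinucleate nurse cells too. Phalloidin only confirms that the abnormal structures are F-actin, so these flies can't be my baseline, and the mutant cross should wait.

The quickest check is to stain driver-only, reporter-only and driver-plus-reporter ovaries with phalloidin and DAPI, fixing straight after dissection. Defects confined to the combination implicate Lifeact, especially if the brightest chambers are worst. If driver-only females have them too, I need a different driver stock.

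Meanwhile, I'll set up the old driver at 25 °C and the maternal tubulin cross at 18 °C, where Gal4 is less active, allowing about twice the development time. The old driver is the safer bet, and I can recover signal with a higher-NA objective, binning or longer exposures. It needs the same phalloidin check, since noise could have hidden mild defects last autumn.

I'll accept a baseline only when morphology, egg laying and hatching match the controls. If neither cross works, I'll try F-tractin-tdTomato with the same checks. For anything that doesn't need movies, phalloidin on reporter-free ovaries will do.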